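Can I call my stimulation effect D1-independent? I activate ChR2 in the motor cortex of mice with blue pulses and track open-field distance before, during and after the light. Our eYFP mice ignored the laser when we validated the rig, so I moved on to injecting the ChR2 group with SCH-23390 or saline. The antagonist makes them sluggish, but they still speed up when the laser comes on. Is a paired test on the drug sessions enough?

Give your eYFP mice the same drug and light before you claim that. A sedating drug can change how an animal responds to visible flashes, so controls that ignored them before may now move. That would make a blocked effect look resistant, and neither your paired test nor your light-off periods would reveal it.

Run both groups under saline and drug, counterbalanced with a washout, matching light power and previous exposure. For each session, calculate Δ as light-on minus baseline distance per minute. Avoid percentages, which low baselines inflate. First compare the controls' Δ between treatments, without pooling them.

Then calculate S = mean Δ(ChR2) − mean Δ(eYFP) within each treatment, with confidence intervals. The effect survives only if S(drug) is reliably positive, and S(drug) − S(saline) tests whether it shrank. If both groups rise and the interval is wide, dependence is unresolved.

Evidence for this artefact comes from one setup and one dose of raclopride, so your controls must show whether it affects you. Until then, report that locomotion rose but that a nonspecific light response cannot be excluded.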